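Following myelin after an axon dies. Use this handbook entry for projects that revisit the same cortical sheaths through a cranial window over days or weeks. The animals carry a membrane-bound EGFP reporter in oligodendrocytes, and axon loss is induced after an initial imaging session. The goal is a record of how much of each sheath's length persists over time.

1. Acquire every stack by two-photon excitation at 920 nm. Confocal can miss dim membrane joining bright remnants, probably exaggerating loss.
2. Choose settings on sheaths already without axons, because healthy ones lack these faint bridges.
3. Measure remnants and bridges together, since both are surviving membrane. Exclude only shortened ends and signal-free gaps over about 1.5 µm.
4. Record 100 × current length / baseline length to make sheaths comparable.
5. Compare both modes on healthy and degenerating sheaths in one session, because the bias rests on qualitative evidence.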